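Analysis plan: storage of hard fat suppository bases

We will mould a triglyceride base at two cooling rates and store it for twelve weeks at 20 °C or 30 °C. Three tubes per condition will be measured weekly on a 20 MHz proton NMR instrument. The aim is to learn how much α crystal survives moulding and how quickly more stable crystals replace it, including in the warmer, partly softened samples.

Each acquisition will join 100 µs of free induction decay to a CPMG train covering the liquid relaxation. We will avoid describing each phase with a single curve, because unmatched β/β′ signal then tends to be counted as α, which can reverse the apparent dominant form in softened fat.

Non-negative least squares will determine only the amplitudes of a fixed library. The α class will comprise 20 Gaussians, exp[−½(t/T)²], evenly spaced within the narrow range of 11–13 µs. The β/β′ class will pool 40 functions exp[−½(Bt)²]·sin(At)/(At), evenly spaced over A = 0.145–0.190 rad/µs, with 100 log-spaced exponentials at 17–45 µs. Semisolid (50 µs–2 ms) and liquid (2 ms–1.2 s) will each have 100 log-spaced exponentials. B will be optimised on a base sample confirmed to be β/β′, then held constant.

We will report all four classes as shares of total amplitude, without separating β from β′. These ranges come from cocoa butter and may not transfer. Fresh, aged and softened samples will therefore undergo X-ray diffraction, and the estimates will be treated as semi-quantitative.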